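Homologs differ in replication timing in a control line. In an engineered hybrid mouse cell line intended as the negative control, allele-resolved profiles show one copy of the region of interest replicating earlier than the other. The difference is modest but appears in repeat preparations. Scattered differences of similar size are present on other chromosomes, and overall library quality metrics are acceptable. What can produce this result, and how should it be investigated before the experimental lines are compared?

Most likely this is real strain variation. Homologs in hybrid mouse cells differ modestly in timing at many loci, so your control is probably fine. Mapping bias and allelic copy number changes are the main alternatives.

Run G1 DNA through the same pipeline, since either artifact will skew its allele ratio. Remap to a SNP-masked or diploid genome for bias, and normalize to G1 or change clones for copy number. If G1 is balanced, check independent lines. Strain effects follow the same haplotype, clonal effects vary, and imprinting follows the parent in reciprocal crosses. The unedited parent will show whether engineering contributed.

Then measure each experimental line's allelic difference against this baseline, always targeting the same homolog and using variation among about three control clones to judge significance.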